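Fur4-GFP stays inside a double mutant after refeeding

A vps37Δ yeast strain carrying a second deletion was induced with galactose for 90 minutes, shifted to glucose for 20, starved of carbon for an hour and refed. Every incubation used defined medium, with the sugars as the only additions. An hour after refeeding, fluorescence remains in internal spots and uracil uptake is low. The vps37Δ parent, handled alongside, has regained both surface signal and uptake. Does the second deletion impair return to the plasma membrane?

Yes, that is the appropriate reading. Failure to recover can be misleading when cycloheximide is used to stop new synthesis, because the drug itself can hold endocytosed Fur4 inside vps37Δ cells. These cultures received only medium and sugars, and synthesis was limited by glucose repression. That artifact cannot apply, so proceed with the ordinary comparison against the parent.

1. Review the images taken before starvation. Both strains should begin with Fur4-GFP at the plasma membrane and with uptake clearly above background. This establishes that the permease reached the surface in the first place.
2. Review the images taken at the end of starvation. The surface should be clear, with fluorescence in internal compartments. Note whether any has reached the vacuole interior, since permease delivered there is no longer available to return.
3. Repeat the same protocol with independent isolates. Take images and measure radiolabeled uracil uptake about 3, 10, 30 and 60 minutes after restoring glucose. Keep cell density, temperature and exposure settings matched between strains.
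4. Calculate 100 × uptake / pre-starvation uptake for each culture, using its own starting value. This keeps a difference in expression from being read as a difference in recovery.
5. Plot recovery against time, and score the proportion of cells with a fluorescent rim. Keep the vps37Δ parent as the reference, because wild-type cells route internalized Fur4 to the vacuole.
6. Complete the usual checks for a new deletion phenotype. Confirm that the cells survive the starvation, and that restoring the second gene restores recovery.

If the difference holds, report that the second deletion impairs Fur4 recycling in the vps37Δ background under these conditions. State the one-hour observation window, since a much slower return would be missed. The assay does not identify which transport step is affected, or whether the gene product acts directly.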